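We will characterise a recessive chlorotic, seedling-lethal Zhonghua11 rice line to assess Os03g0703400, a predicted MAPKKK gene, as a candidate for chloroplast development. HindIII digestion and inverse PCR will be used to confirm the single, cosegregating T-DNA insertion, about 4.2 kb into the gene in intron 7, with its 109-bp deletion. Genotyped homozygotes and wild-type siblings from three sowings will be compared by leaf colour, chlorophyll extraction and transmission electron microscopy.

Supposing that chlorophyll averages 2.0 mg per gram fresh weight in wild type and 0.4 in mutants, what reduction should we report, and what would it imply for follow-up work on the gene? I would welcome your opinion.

Your calculation is (2.0 − 0.4)/2.0, so the question is what else differs between the groups. Dying seedlings may differ in water content, which would not cancel on a fresh-weight basis. However, explaining a fivefold gap would take about five times as much fresh weight per unit of dry matter, which is implausible. Sampling the same leaf before withering will keep this error small.

Siblings control for unlinked tissue-culture mutations, but anything travelling with the insertion remains confounded, including altered expression of neighbouring genes. For that to explain your result, a neighbour would have to be disturbed enough to kill seedlings. The insertion lies 4.2 kb inside the gene, the deletion is small, and enhancer-driven activation would usually be dominant. Disruption of Os03g0703400 is therefore the likelier cause, although cosegregation cannot exclude a tightly linked mutation.

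I would report an 80% reduction in total chlorophyll per gram fresh weight, with mutants retaining 20% of the wild-type level. Together with abnormal plastids, if microscopy shows them, this makes the gene a good candidate without establishing a direct role in chloroplast development. Next, use RT-PCR across and downstream of intron 7, since intronic insertions can be spliced out, then establish causation by complementation or independent CRISPR alleles.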